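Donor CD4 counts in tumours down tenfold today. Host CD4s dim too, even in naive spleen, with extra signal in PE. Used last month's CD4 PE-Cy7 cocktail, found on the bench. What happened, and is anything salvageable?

Your PE-Cy7 has almost certainly degraded from light and warmth. That shifts signal into PE, so the donor cells probably just fell outside your CD4 gate.

1. Regate the existing files on live singlets, your congenic marker and TCRβ or CD3 if included, skipping CD4. Counts should be recoverable if those markers are off PE and still look normal in spleen. Regate any comparison runs the same way, since activated donors in tumours can lose CD4 and your old gate may have missed some.
2. Treat PE results and other tandems in that cocktail as unreliable, since your usual compensation won't match.
3. Stain any spare cells with fresh antibodies. For already stained cells, use a noncompeting CD4 clone in a free channel, such as RM4-4 after GK1.5.

Comparing old and fresh cocktail on spleen will confirm it. Then discard the old mix and add tandems on the day. If donors remain low without the CD4 gate, check the transfer.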